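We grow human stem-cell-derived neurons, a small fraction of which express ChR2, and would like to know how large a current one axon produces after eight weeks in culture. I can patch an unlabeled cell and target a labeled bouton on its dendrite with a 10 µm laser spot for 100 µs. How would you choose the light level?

Most people would lower the light until half the flashes fail. However, the remaining events can be late, variable in onset and as small as minis, roughly 40% of unitary size.

Instead, test each bouton at increasing energies. Average the successes at the lowest level where their size and the failure rate have plateaued and onset is steady. Trust the small spot for isolation once you have confirmed that shifting it about one diameter silences the response. Evidence is sparse and inconsistent across preparations, so compare threshold and plateau amplitudes in your cultures.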